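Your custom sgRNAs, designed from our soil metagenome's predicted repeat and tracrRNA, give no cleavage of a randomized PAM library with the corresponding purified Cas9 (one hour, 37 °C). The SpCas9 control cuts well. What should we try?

My best bet is the sgRNA, since predicted tracrRNAs often have the wrong ends, and losing a 3′ hairpin can abolish activity. Try a separate crRNA and a generously long tracrRNA, running from the anti-repeat through the terminator. Check the repeat's orientation and ends: if nearly all the spacers start or end with the same few bases, those probably belong to the repeat, and your guide may lack them. Anneal the two RNAs by heating to 90 °C and cooling slowly. If the pair works, rebuild the fusion with a longer duplex and the whole tail.

The other suspects, in order, are these:

- Cleavage may be too rare to see. A PAM with four fixed bases occurs in only 1 of 256 molecules, against 1 of 16 for SpCas9. Ligate adapters to the cut ends, amplify and sequence. Use at least seven or eight randomized positions, immediately 3′ of the protospacer.
- The reaction may not suit this enzyme. Compare 20, 22 and 24 nt spacers, then try 25, 37, 45 and 55 °C with 50 or 150 mM NaCl and 10 mM magnesium. Start with 100 nM Cas9, preloaded with twofold excess guide, and 5 to 10 nM DNA.
- The protein may be inactive. Check the start codon and catalytic residues against close homologs, and map reads back to catch assembly errors. If it aggregates on size exclusion, express at 16 to 18 °C with a cleavable MBP tag.

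The quickest first experiment is to compare the sgRNA and the two-part guide at three temperatures, using the adapter PCR readout with no-guide and SpCas9 controls. Check the RNAs on a denaturing gel beforehand. A gel shift also helps: failure to bind the guide points to the RNA or protein folding, while good binding shifts suspicion toward the library or conditions.

If everything stays negative, express the native locus, including its intergenic regions and a library-targeting spacer, in E. coli or a cell-free extract. PAM depletion there tests activity without purification, and small RNA sequencing can reveal the real tracrRNA ends.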